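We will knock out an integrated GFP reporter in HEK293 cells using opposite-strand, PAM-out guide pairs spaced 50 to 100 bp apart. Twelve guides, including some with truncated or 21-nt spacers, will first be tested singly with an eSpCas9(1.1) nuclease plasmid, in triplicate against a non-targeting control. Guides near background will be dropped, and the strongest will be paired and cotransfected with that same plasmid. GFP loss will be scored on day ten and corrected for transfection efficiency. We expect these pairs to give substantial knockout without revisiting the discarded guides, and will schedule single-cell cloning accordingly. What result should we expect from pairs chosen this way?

The spacer lengths catch my eye first, because eSpCas9(1.1) often loses activity with truncated guides or an extra 5′ nucleotide. Some of your twelve may well fail. However, you are screening them with the same enzyme and reporter you will use for the pairs, so those failures get removed before they matter.

The PAM-out arrangement is familiar from paired nickases, where geometry is critical. Your enzyme cuts both strands, so each guide already works independently, and sites 50 to 100 bp apart leave room for both complexes. The two guides will share the available Cas9, but that should cost little when both are strong.

Then there is what the cells do with the breaks. They may repair one before the other occurs, leaving separate indels, or join the outer ends and drop the intervening piece. Precise joining could preserve the reading frame, but removing roughly 17 to 33 residues from the GFP barrel should still abolish fluorescence. Existing GFP lingers after editing, although ten days of HEK293 division should dilute it well. Multiple reporter copies or overgrowth by untransfected cells could reduce the measured loss, but both would already show in the single guide results.

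With cuts in the coding sequence, I expect with good confidence that these pairs will give substantial knockout among transfected cells, probably similar to or better than the stronger single guide. There is no reason to revisit the discarded guides, so go ahead and schedule the cloning.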